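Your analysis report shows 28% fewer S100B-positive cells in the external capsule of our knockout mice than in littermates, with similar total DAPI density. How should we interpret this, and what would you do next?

Treat this as fewer cells with detectable S100B, which could reflect lower expression, fewer astrocytes or fewer oligodendrocyte lineage cells, since these also express S100B in white matter. Many astrocytes in the adjoining lateral corpus callosum normally lack S100B, and the capsule may be similar, so a shift toward S100B-negative astrocytes is also possible. Stable DAPI density argues against major cell loss but could hide a change in a minority population.

I would take three steps:

1. Confirm that the difference holds across animals at matched levels and mediolateral positions, and compare S100B intensity per cell. Dimmer knockout cells may be falling below the threshold.
2. Co-stain spare sections for S100B, SOX9 and SOX10, and count blind, noting the share of SOX9 cells lacking S100B in each genotype. Fewer SOX9 cells suggests fewer astrocytes, while fewer SOX10 cells points to the oligodendrocyte lineage. If both are unchanged, reduced expression is likeliest.
3. Follow up the affected lineage with ALDH1L1, or CC1 and PDGFRα, and measure capsule thickness, since tract size affects density.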